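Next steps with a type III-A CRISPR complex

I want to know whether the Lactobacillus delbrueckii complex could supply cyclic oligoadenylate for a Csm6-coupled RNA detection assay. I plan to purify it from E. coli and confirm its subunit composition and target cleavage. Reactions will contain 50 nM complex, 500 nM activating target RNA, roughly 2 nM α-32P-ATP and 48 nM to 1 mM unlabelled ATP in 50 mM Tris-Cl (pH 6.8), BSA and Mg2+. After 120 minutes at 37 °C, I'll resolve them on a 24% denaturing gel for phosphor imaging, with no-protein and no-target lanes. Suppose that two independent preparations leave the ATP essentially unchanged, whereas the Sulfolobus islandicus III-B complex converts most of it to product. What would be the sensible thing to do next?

Drop the L. delbrueckii complex as your cyclic oligoadenylate source and use a producer such as the S. islandicus complex, paired with a Csm6-family nuclease that recognises its product, mainly cA4.

The negative result would be convincing. Two intact, target-cleaving preparations would have failed despite tenfold excess activator, two hours of incubation and a very wide ATP range. At the lowest concentration there is only about one ATP per complex, so even very slow synthesis should visibly consume the label. The positive control shows that the reagents and detection work.

Could magnesium be the wrong metal? This enzyme would need a nearly absolute requirement for another ion, yet Cas10 Palm domains normally work with Mg2+. A mere preference should still leave some product in so sensitive an assay, so a metal screen is unlikely to deliver the robust synthesis you need.

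If you want to keep this complex for RNA detection, use its target-activated DNase activity with a quenched fluorescent single-stranded DNA reporter.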